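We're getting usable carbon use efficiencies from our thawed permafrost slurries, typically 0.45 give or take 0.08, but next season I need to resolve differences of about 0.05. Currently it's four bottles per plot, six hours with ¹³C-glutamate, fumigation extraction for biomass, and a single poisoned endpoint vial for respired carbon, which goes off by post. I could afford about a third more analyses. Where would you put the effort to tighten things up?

I'd put most of it into the biomass measurement, since fumigation extraction is usually the noisiest term. If 0.08 is the standard deviation between bottles, detecting 0.05 with 80% power takes about 40 bottles per group, so a third more won't do it. At 0.04, you'd need about 11.

1. Find the noise first. Run six to eight bottles from one slurry with duplicate extractions and gas vials. If duplicates agree but bottles don't, work on dispensing, dosing and temperature instead.
2. Tighten the extraction. Take paired aliquots while stirring, weigh them, extract the unfumigated one immediately and keep chloroform contact time constant. Try direct liquid chloroform, because vapour penetrates slurries poorly, and compare it with your old method.
3. Spend the remaining analyses duplicating the noisiest step, probably the fumigated extraction.
4. Fill a spare gas vial, analysing it only when label recovery looks odd, and post standards alongside to reveal leaks. If you sample headspace, measure pH and correct for dissolved inorganic carbon. If you post liquid, cells may survive the poison and respire leftover glutamate, lowering apparent efficiency. To check, freeze unpoisoned start and end aliquots, measure labelled glutamate in a few, and reject vials with more respired label than its loss explains.
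5. Standardise time since thaw and spread treatments across every batch, using one extraction factor throughout.

If you're comparing treatments, plots are your true replicates, so two bottles from twice as many plots, each a composite of several cores, will serve you better for the same number of analyses.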